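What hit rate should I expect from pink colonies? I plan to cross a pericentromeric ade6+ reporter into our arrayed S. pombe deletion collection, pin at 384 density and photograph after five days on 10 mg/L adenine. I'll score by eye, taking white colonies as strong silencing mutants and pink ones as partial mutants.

Best answer: Your partial class rests on a modest change in an indirect signal. Such changes often have several possible sources, and a large library gives each plenty of chances to appear.

Here, many deletions probably affect pigment while leaving silencing intact. Expect most whites, but only around a tenth of pinks, to be known silencing genes. Some other pinks may be real, but treating them all as partial mutants would probably overcount badly.

Build the list from growth on adenine-free PMG instead. The evidence is thin, but growth matches colour for strong defects and is about fourfold richer in known genes for intermediate ones. After roughly five days at 32°C, with sir2Δ visibly ahead of wild type, sort strains into strong, intermediate, slightly above wild type, and wild type. Keep the first two groups whatever their colour, and add nothing merely for being pink.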